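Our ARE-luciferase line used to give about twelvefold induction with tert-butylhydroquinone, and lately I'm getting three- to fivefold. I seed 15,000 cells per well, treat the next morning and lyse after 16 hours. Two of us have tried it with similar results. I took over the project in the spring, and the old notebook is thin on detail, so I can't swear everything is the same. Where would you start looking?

I would start with the tBHQ, then the cells. tBHQ oxidizes in solution, and an inherited, repeatedly thawed stock would affect both of you. First, though, compare raw counts with any old plate reader files. Higher vehicle readings suggest already stressed cells, whereas lower induced readings suggest a weak inducer or a fading reporter. This comparison only holds if the reader settings and reagent match.

Make fresh tBHQ in DMSO, preferably from new powder, and dilute it into medium just before use. Run about 3 to 100 micromolar with DMSO at 0.1%, since the old dose may have been different and too much reduces the signal through toxicity.

The next suspect is drift in the line, through high passage or lapsed selection. Thaw the earliest vial, give it two or three passages under the correct antibiotic, and test both cultures for mycoplasma. After that comes the culture setup. A new serum lot, overgrown flasks or added antioxidants such as mercaptoethanol can all change basal NRF2 activity or induction. Your seeding and timing are reasonable for a 96-well plate, but leave selection antibiotic out during the assay.

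One experiment should separate most of this. Test current and early-passage cells against old and fresh tBHQ, with 5 micromolar sulforaphane as an independent inducer and cell-free wells for background subtraction. If fresh tBHQ restores the response, it was the stock. If only the early cells respond well, replace the culture and bank plenty of vials. If everything is weak, try another serum lot and fresh luciferase reagent, then compare 7,500 and 15,000 cells at 8, 16 and 24 hours.

Should that fail, measure NQO1 or HMOX1 mRNA. Strong endogenous induction points to the reporter, which you can reclone or replace. It is also worth emailing your predecessor about dose and serum, since many protocols treat in low serum and that detail easily goes unrecorded.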